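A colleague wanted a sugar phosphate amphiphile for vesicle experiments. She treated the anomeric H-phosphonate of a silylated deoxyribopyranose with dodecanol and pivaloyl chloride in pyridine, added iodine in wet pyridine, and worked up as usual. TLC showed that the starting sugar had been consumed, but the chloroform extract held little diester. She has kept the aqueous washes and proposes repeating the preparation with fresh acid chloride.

Fresh reagent would leave the main suspect in the flask. Activation makes the anomeric phosphorus group easy to displace, and a reactive sugar surrounded by pyridine can end up largely as its N-glycosyl pyridinium salt. Disappearance of starting material therefore does not establish coupling. She should look for that cation in the washes and crude extract by mass spectrometry, because the side reaction is known for an azidoarabinose and only plausible for her sugar.

The repeat should contain no pyridine at either stage. Its replacement is 2,6-lutidine, whose methyl groups shield the nitrogen. For each 0.1 mmol of thoroughly dried salt, she should use 1–2.4 mL of dry lutidine and five equivalents of dodecanol, adding 4.5 equivalents of pivaloyl chloride dropwise after ten minutes. Her usual timing would stop the coupling too early, as it now needs around 22 hours at room temperature, tracked by ³¹P NMR. Once it finishes, she should add 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water, stir for an hour at 0 °C and quench with buffered thiosulfate. An isolated yield near 40% would be reasonable.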